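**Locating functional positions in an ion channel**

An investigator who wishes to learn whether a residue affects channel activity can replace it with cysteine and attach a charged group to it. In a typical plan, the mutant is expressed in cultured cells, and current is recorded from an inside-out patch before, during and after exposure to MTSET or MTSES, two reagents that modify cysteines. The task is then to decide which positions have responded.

Most people would first accept any change that survives washing. Yet in inside-out HeLa patches, the chloride channel C832A-CFTR needs no engineered cysteine to respond. MTSET multiplies its current by two to three, while 50 µM MTSES suppresses it strongly and irreversibly.

Outcomes depend on the laboratory and need not transfer to other channels, so begin by exposing your own parent construct to 50 µM reagent or vehicle, followed by washout. Replace the reagent or background if inhibition is strong. Accept only those positions whose change is clearly distinct from the identically handled parent's.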